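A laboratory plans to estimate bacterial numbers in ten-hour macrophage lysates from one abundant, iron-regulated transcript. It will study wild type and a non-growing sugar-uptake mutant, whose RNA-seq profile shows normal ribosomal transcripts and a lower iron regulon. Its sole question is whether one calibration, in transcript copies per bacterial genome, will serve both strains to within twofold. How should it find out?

A single measurement of abundance invites caution, because an amount combines production with loss and reveals neither separately. With uptake mutants, the danger is that normal ribosomal transcripts are taken as proof of activity, so that a general failure to induce genes passes for specific repression. This mutant could well be quiescent.

That error, however, requires an inference about synthesis or its control. The calibration depends only on how many copies are present. A tenfold shortage spoils it equally whether it comes from repression, quiescence or rapid decay.

Ordinary quantification is therefore sufficient. Harvest both strains at ten hours from at least three independent macrophage preparations. Measure the transcript by RT-qPCR and genomes by qPCR, with standard curves and controls lacking reverse transcriptase. Use a common calibration if the confidence interval for the mutant-to-wild-type ratio lies between 0.5 and 2.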